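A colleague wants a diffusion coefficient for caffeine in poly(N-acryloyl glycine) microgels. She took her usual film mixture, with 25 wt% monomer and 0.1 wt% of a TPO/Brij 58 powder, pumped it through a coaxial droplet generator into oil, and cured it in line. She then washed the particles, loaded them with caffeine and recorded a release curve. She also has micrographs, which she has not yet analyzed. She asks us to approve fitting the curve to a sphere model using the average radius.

Remake the particles with far less initiator powder before fitting a single radius, unless the micrographs show that they are already uniform. Diffusion time scales with radius squared, so a threefold range of sizes gives a ninefold range of release times. The fit would fold that spread into the diffusion coefficient.

Her recipe makes such a spread likely. The powder is about 95% surfactant, and 0.1 wt% can reduce interfacial tension enough for the nozzle to jet. Her films could give no warning, because casting involves no droplet breakup. I suggest the following procedure.

1. Retain 25 wt% monomer, near pH 3 and free of calcium. Dilution and higher pH slow gelation, and calcium encourages satellite drops.
2. Lower the powder tenfold at a time on the photorheometer and take the lowest loading that gels dependably. If the instrument is unavailable, use 0.001 wt% whole powder. Disperse 10 mg in 10 g of water, then include 10 mg of this per gram of feed.
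3. Allow about 20 minutes under UV, and no less than ten film gel times. At a total flow of 3 mL/h, 20 minutes requires 1 mL of illuminated FEP tubing.
4. Adjust the pumps until the nozzle drips steadily.
5. Size about 100 particles in oil, seeking a coefficient of variation under 10%, and verify conversion by FTIR. Treat cloudiness or debris with longer exposure first. Treat small, scattered sizes with less powder or flow. Fused particles indicate that drops merged before setting.

The suggested loading comes from narrow experience with one device, and the surfactant explanation is inferred, so her own size and conversion checks should decide. A weak lamp or heavy oxygen ingress could require more powder. Once a batch passes, she can measure its swollen radius in the release medium, repeat the release curve and fit it.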